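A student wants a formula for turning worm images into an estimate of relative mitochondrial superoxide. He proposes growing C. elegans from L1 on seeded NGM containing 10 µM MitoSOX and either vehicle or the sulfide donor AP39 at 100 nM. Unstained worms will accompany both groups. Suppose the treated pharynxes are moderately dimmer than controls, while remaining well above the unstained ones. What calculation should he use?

The formula follows from what contributes to each image. A pharynx has some fluorescence of its own, and oxidized probe adds to it. As a working approximation,

I = B + cAS,

where I is measured intensity, B is background, c reflects the imaging settings, A is the availability of working dye, and S is the superoxide-related oxidation over the exposure.

Subtracting background and dividing treated (t) by vehicle (v) cancels c, provided the settings are the same:

(It − Bt) / (Iv − Bv) = (At / Av) × (St / Sv).

The left side tracks S as long as treatment leaves the dye working. That condition can fail with 100 µM sodium GYY4137, which can quench MitoSOX on a shared worm plate and leave animals barely fluorescent. Here, however, the donor is AP39 at 100 nM, which shows no such quenching. With dye supplied equally, At / Av can be taken as one, as in any ordinary MitoSOX comparison, giving

St / Sv ≈ (It − Bt) / (Iv − Bv).

The student can obtain these quantities by the usual procedure.

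1. Prepare the seeded AP39 and vehicle plates, calculating 10 µM MitoSOX over the full volume of agar.
2. Grow the worms on them from L1 to young adulthood at 20 °C, with the unstained groups alongside.
3. Move them to seeded plates without dye for 1 hour, so that gut dye clears.
4. Image the terminal pharyngeal bulb with one exposure setting throughout.
5. Subtract each group's unstained mean from its stained mean, and calculate the ratio for each independent replicate.

A signal near background would call for confirmation by another method, but the supposed signal is well above it. He should keep donor and dye on the same plates, and read a ratio reproducibly below one as reduced MitoSOX oxidation, consistent with lower mitochondrial superoxide.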